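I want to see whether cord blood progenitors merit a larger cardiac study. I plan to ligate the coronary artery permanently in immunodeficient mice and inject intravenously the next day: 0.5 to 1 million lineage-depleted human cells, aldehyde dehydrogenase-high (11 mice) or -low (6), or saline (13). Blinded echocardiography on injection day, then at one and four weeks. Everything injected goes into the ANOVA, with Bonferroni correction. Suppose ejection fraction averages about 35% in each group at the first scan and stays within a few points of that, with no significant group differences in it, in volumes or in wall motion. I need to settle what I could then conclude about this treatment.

If this negative result were wrong, the fault would have to lie somewhere that blinding and saline controls cannot reveal. One candidate is infarct size, since mice with small infarcts might recover spontaneously and dilute a benefit. That would require a sizeable share of mildly injured animals, or an imbalance between groups. However, all groups start near 35%, indicating substantial and comparable injury, and the saline group does not recover. Comparing each mouse with its own baseline handles much of the remaining variation, so there is little reason to suspect pooling or to exclude animals afterwards.

A second candidate is delivery. Many intravenous cells lodge in the lungs, liver and spleen, and echocardiography cannot show how many reach the heart. Low cardiac retention is likely, but it is part of the treatment being tested. It limits extrapolation to other routes without invalidating this result.

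The third is precision. Assuming a standard deviation of roughly 8 ejection fraction points, 11 versus 13 mice gives a 95% interval of about 7 points either way, somewhat wider after Bonferroni correction. A large benefit would probably show, whereas a few points could be missed. The six ALDH-low mice are less informative.

The supportable conclusion is that this intravenous dose, given one day after permanent ligation, produced no detectable improvement in function or remodelling over four weeks. It should be reported with the confidence interval for the baseline-adjusted difference. Small benefits and tissue-level effects remain possible, but these data would not justify a larger efficacy study of the same regimen.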